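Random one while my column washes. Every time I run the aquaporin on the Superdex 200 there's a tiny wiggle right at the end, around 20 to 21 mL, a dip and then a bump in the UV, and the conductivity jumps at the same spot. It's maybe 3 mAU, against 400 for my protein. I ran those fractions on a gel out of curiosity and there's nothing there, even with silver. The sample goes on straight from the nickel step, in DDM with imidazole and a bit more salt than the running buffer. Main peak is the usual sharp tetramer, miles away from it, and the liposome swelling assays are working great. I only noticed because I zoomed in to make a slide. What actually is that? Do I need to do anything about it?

That's the small molecules from your sample coming off the column, and you don't need to do anything about it. On a 24 mL Superdex 200, 20 to 21 mL is about the total liquid volume, where anything small enough to enter all the pores emerges. Your imidazole and extra salt arrive there together, well after the protein.

Each part of what you see fits:

- The conductivity jump is mainly the extra salt, since your sample contains more than the running buffer.
- The UV bump is most likely imidazole, which, along with its usual impurities, absorbs a little at 280 nm.
- The dip is typical of a refractive index change. As the slug of different buffer passes through the flow cell, it briefly bends the light differently, and the detector reports that as a change in absorbance.

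The blank silver gel is just what you'd expect, since none of this is protein. It isn't empty DDM micelles either, as those are large enough to elute considerably earlier. With a sharp tetramer peak and working swelling assays, your prep is in good shape, and the wiggle simply shows that the column has separated your protein from the nickel elution buffer.

If you ever want to see it for yourself, inject the same volume of nickel elution buffer with no protein, and you should get the same feature in the same place. I wouldn't spend a run on it otherwise. Just keep letting each run go to a full column volume or a little beyond, so the salt and imidazole are out before the next injection.

For the slide, show the trace at full scale, where 3 mAU against 400 will barely be visible. If anyone asks, it's the buffer peak at the total column volume. It also makes a handy free marker, because it should turn up in the same place every time you use that column and setup.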